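Dear student,

When a plant receptor ignores a fungal protein trimmed of its predicted secretion signal, you might conclude that it cannot recognise that protein. Yet a shorter trim can restore the response, possibly by sparing residues needed for stability.

Similarly, replacing one phosphorylated serine of phospholipase D1 with alanine reportedly abolishes even resting activity, for unknown reasons, making phosphorylation look indispensable. Glutamine spares that activity. In both cases, the customary edit takes away more than intended. Now for your plan.

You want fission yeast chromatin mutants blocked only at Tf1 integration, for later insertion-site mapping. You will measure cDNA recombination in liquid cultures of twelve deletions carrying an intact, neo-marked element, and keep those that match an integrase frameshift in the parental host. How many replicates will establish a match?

Your standard is also an edit trusted to remove one activity, and activities housed in one protein tend to disappear together. Like the long trim, the frameshift costs something extra, because integrase promotes recombination even without catalysis. Expect about 45% of wild-type recombination without the protein, but 67% with a stable, inactive one. Your deletions carry intact integrase, so a match leaves them a third short, and replication would only strengthen your confidence in the wrong strains.

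First make several active-site substitutions, and confirm that they abolish integration at normal protein levels. Run a pilot with them, set your cutoff slightly below their mean, and use their scatter to choose enough replicates to distinguish that mean from the frameshift level.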